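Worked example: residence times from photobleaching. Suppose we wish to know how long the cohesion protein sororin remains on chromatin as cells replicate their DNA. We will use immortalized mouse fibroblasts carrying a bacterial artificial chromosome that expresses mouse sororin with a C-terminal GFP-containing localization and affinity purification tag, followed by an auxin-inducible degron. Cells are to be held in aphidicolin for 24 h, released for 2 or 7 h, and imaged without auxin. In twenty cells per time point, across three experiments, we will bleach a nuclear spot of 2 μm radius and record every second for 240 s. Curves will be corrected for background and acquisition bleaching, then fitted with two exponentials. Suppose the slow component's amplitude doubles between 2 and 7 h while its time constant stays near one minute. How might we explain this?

About twice the fraction of sororin is chromatin-bound at 7 h, while each binding event still lasts roughly a minute. The slow amplitude measures the bound fraction, and its time constant reflects dissociation. Replication generates acetylated, cohesive cohesin, which recruits sororin, so binding sites accumulate without holding it any longer.

Could the bulky tag have disabled sororin? A fusion unable to recognise cohesin should not bind increasingly as replication proceeds, and the same tag is present at both times, so it is an unlikely explanation for the doubling. Sororin therefore appears to exchange continually on a growing population of cohesin complexes, which themselves can stay bound for hours.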